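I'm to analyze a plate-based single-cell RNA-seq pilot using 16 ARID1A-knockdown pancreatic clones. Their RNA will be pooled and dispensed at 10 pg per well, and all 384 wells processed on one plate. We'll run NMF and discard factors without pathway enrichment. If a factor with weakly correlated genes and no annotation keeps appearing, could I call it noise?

Plate-to-plate effects are the obvious worry, but there is only one plate.

What gives me pause is rejecting things unexamined for lacking a typical trait, which selectively loses unusual true signals. Metabolite software does this when its intensity threshold throws out faint but real companion ions. With ARID1A-knockdown cells, the casualty can be an axis of variability, probably arising as different cells release different genes. Given cells, I'd compare similarity and clone dispersion with shuffled-data factors and seek chromatin evidence, without expecting the same genes twice.

But that loss requires real differences between the units profiled. Every well here draws from the same tube, and pooling erases whatever distinguished one cell or clone from another. Only sampling and handling can separate the wells, so there is no biological variability for the filter to remove. I'll record the factor as technical and discard it as planned.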